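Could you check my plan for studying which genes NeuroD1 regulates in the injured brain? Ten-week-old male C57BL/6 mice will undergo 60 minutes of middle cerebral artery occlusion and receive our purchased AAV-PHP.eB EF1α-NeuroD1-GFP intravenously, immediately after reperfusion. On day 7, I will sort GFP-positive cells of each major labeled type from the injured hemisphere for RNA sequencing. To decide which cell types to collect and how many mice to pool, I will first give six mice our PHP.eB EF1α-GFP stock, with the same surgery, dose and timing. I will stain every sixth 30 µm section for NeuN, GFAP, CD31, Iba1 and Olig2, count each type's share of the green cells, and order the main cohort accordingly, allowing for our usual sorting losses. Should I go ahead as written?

Suppose the pilot says that a fifth of the green cells are astrocytes. Would I expect the same in the sequencing cohort? Surgery, capsid, promoter, dose and timing all match, so initial delivery should be similar. PHP.eB enters the brain well in C57BL/6 mice, and any change in access caused by the stroke applies to both groups. Every sixth section should sample the hemisphere adequately, and you have allowed for sorting losses.

What remains different is the cargo. Using GFP alone is reasonable for mapping delivery, but you need to know which cells will be green after seven days of NeuroD1 expression. This transcription factor drives neuronal differentiation and could change survival, proliferation or the markers that define your populations. I needn't assume that glia become neurons for this to matter. If transduced microglia die or astrocytes reduce GFAP, the pilot could promise cells that you later cannot find. If NeuroD1 protects injured neurons, it could underestimate that population.

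I also wonder whether green means the same thing for both vectors. GFP coexpressed with another protein is often dimmer than GFP alone, and separately produced stocks can differ in potency at the same nominal dose. Your usual sorting losses cover neither possibility. These are risks rather than known faults, but six consistent GFP-only mice would look equally reassuring whether or not they applied.

So I would change the pilot before ordering the cohort. Give three mice the purchased NeuroD1-GFP lot and three the GFP stock, which you will need as the sequencing control anyway. Keep the staining panel, but estimate absolute green cell numbers per hemisphere, including cells negative for all five markers, and size the pools from the lower-yielding arm.

I expect broadly overlapping cell types with different yields. I am unsure how large the difference will be, but confident that the order should rest on the vector you will actually study.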